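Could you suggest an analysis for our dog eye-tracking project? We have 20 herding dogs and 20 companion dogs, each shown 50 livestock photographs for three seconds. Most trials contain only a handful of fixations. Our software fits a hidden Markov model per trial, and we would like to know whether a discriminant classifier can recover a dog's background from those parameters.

Budget for running the entire analysis at least ten times. With so few fixations, the fitted states depend on their random starting values, and your verdict may too. One permutation test misses this because it reuses one collection of fits.

Write down the seeds first, then rebuild all models with each, holding state number and ordering constant.

For each photograph, leave out one dog at a time. Use the remaining dogs, with groups pooled, to standardize parameters and extract the first principal component, then train the discriminant on them.

Repeat that validation for about 2,000 shuffles of background, with each dog carrying one label across photographs. Investigate leakage if these average well above 50%.

Your report should tabulate mean and median accuracy, empirical chance and p for all seeds. Describe mixed significance as fragile, however attractive the best row looks.

Evidence on the size of this instability is narrow and may not transfer to dogs, so let your table show it. Also test ordinary fixation counts and durations before concluding that the groups look alike.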